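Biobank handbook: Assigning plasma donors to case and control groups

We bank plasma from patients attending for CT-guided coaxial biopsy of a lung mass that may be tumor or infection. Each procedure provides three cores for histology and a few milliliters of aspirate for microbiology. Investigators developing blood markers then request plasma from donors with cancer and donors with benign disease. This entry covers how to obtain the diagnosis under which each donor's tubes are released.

Most people would label donors from core histology, but cores miss some cancers, contaminating the controls.

1. Aspirate through the introducer after coring, before withdrawal, to avoid another puncture.
2. Reserve microbiology's sterile share, then always fix the remainder in formalin for a cell block. Though weaker alone, it catches different cancers and may halve misses.
3. Label malignancy in either specimen as cancer, because either can miss.
4. Confirm controls by follow-up, because both can miss.
5. Tally cancers found only by the block, because supporting evidence is limited.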